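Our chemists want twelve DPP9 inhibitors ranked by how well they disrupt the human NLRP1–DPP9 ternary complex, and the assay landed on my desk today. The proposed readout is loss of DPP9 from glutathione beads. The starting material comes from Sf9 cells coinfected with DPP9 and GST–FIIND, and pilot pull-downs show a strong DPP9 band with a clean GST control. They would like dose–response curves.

Before ranking anything, I need something on those beads that an inhibitor can displace. The active site holds the N-terminus of a free UPA, and this expression scheme hardly makes any. Cleaved FIIND remains one stable particle. In cells, liberating UPA takes degradation of NLRP1's N-terminal portion.

So the pilot band probably reflects binary FIIND binding, which survives even Val-boroPro. Potent compounds could all give flat curves.

My first job is therefore to add a SUMO–UPA virus to the coinfection, with no linker before residue 1213, so that host proteases generate the correct end. I will purify a portion through GST, cleave the tag, collect nonoligomeric gel filtration fractions, and inject them for SEC–MALS at 0.5–1 mg/ml. The old recipe should dissociate to DPP9 dimer, around 200 kDa. The new one should add an earlier peak around 250–265 kDa. Experience elsewhere is inconsistent, so I must see that difference myself.

Only then will I titrate compounds, following loss of the heavier species, because DPP9 retention alone cannot distinguish the two complexes.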